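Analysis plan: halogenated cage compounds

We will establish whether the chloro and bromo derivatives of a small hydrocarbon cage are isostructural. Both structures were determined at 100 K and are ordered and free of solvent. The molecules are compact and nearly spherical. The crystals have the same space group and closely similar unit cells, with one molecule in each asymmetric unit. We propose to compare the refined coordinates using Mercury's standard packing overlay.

The standard overlay can mislead when molecules are so long or flat that all 15 fit within a double layer, leaving its stacking untested. That calls for a cluster of 20 to 30. Our cages are nearly spherical, so their nearest neighbours surround them in every direction, and differing neighbours would appear as mismatches.

We will therefore keep the 15-molecule default, allow molecular differences, and use tolerances of 20% and 20°. If all 15 match, we will report the pair as isostructural, giving the count and the root-mean-square deviation.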